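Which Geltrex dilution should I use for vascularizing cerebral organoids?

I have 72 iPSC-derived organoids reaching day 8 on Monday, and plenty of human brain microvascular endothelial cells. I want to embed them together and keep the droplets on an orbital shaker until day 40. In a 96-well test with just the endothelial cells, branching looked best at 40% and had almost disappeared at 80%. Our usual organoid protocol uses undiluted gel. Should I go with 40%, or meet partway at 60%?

Best answer: Start at 80%. Your plate test leaves out the organoid, and that changes the answer. The droplet only carries the cells temporarily. As it degrades and the organoid grows, they arrive at the tissue surface, connect there and grow inward. Gel that supports hardly any network alone can therefore work well.

Your plate was also never shaken. At 60% you can expect more branching, but the droplets already break easily. Going up to 95% delays delivery and gives wide, sparse, discontinuous vessels.

1. On day 8, suspend the endothelial cells in cold endothelial medium at 10 million per mL.
2. On ice, combine 5 µL with 20 µL of Geltrex per organoid, giving 50,000 cells in 25 µL. Doses of 500,000 or more deposit in layers, and seeding onto set gel gives less stable networks.
3. Embed on dimpled Parafilm and set at 37°C for 30 minutes. Rinse gently into anti-adherence-treated six-well plates.
4. Feed one part endothelial medium to seven parts organoid medium, with 50 ng/mL VEGF. Use expansion medium for three days without shaking.
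5. Change to the maturation mixture and shake at about 85 rpm, adjusted for your shaker. Replace the medium every three to four days through day 40.

The evidence behind these thresholds is narrow and includes no breakage rates, so check your lot. Put some organoids in 70% and 90%, holding cells at 2,000 per µL of final mixture, and transfer and shake them like the rest. Count intact droplets and follow their area. Measure CD31-positive coverage, junction density and free ends, and cut sections to confirm ingrowth. Go below 80% only if the networks on the organoids are inadequate and the softer droplets survive. Good staining will not establish perfusion or a tight barrier.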